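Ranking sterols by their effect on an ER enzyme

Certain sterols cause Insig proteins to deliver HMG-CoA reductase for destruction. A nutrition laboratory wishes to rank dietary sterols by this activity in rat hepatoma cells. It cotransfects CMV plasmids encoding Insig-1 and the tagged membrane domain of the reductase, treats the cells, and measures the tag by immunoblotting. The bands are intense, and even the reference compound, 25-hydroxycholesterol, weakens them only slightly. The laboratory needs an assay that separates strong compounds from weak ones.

The first thing to adjust is how much reductase the cells make. Insig-1 hands its cargo to endogenous ubiquitin ligases and extraction factors. If cargo exceeds their capacity, even a potent sterol removes only a small share, and raising Insig-1 cannot make up the shortage.

Begin by choosing the two promoters independently. Insig-1 may stay under CMV, but place the reporter under something more moderate, such as the SFFV U3 promoter. Confirm that expression really drops in hepatoma cells, because promoter strength depends on the line. Simply using less CMV plasmid can leave some cells heavily loaded.

Next, set the reporter dose. A reasonable opening range is 50 to 500 ng per well in six-well plates, topped up to equal total DNA. Take the smallest amount that gives a dependable measurement.

With that settled, titrate Insig-1. Select a dose that preserves the untreated signal, since too much effector can remove reporter before any sterol is added.

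In parallel wells, express an unrelated protein with the reporter's tag and vector. For each compound, compute

Fraction remaining = (treated reporter / untreated reporter) ÷ (treated control / untreated control).

Before ranking anything, measure this value with the reference sterol at several reporter levels. A value that declines with declining expression reveals masking at the higher levels. Run the panel on the plateau, always including the reference sterol and the sensitive wild-type reporter before scoring a compound inactive.

Finally, verify by a chase that active compounds accelerate turnover. The CMV reporter can still serve to capture Insig complexes, although their presence does not establish destruction.

The case for changing promoters comes from qualitative observations on a different protein pair in HeLa cells, with saturation inferred. Other systems cope with CMV expression, so let the reporter titration decide whether yours does.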